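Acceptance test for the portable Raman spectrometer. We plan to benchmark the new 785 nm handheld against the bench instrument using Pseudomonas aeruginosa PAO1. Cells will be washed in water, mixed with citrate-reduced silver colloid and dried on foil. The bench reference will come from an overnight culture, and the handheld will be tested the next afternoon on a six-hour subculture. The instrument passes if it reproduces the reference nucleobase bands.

A hasty comparison could fail a good spectrometer for a difference between cultures. In washed, dried PAO1, the pigment pyocyanin dominates at 6 hours but is insignificant at 3 and 24 hours, although the 24-hour broth is blue-green.

1. Start cultures at OD 0.15 and compare 3, 6 and 24 hour harvests on three separate days. Fix the most repeatable time, usually 6 hours, so that culture age cannot pass for instrument error.
2. Adjust every harvest to OD 0.3, because density can also alter the pattern.
3. Spin 1 mL at 9,000 × g for 3 minutes and wash three times in water, since medium mimics bacterial bands.
4. Mix the pellet with 80 µL of colloid, spot 10 µL drops within 10 minutes, and dry for 90–180 minutes.
5. Dry 60 µL of the last wash, filtered at 0.22 µm, with 80 µL of colloid. Pyocyanin here means you must wash more and retest.
6. Assign bands against blank colloid and pyocyanin and nucleobase standards, since washing does not guarantee nucleobase bands.
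7. Judge both instruments on dried rings from the same harvest.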